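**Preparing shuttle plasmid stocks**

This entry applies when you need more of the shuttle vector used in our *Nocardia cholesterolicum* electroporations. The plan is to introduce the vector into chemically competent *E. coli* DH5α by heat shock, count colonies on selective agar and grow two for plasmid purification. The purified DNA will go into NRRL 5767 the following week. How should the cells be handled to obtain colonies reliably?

Use the standard procedure with all its ice steps. Cold handling is a concern when *N. cholesterolicum* is washed for electroporation, where fresh NRRL 5767 cells give far fewer transformants from ice-cold preparations than from room-temperature ones. The cells in this procedure are *E. coli* receiving a heat shock, which relies on cold incubation followed by sudden warming. The plasmid's eventual destination makes no difference.

1. Thaw three 50 µL aliquots of competent cells on ice, because they lose competence if left warm.
2. Add about 1 ng of shuttle vector to the first, a known control plasmid to the second and no DNA to the third. The controls show whether the cells are competent and whether the selection works.
3. Flick gently to mix. Competent cells are fragile and should not be vortexed.
4. Leave the tubes on ice for 30 minutes, so that the DNA can associate with the chilled cells.
5. Transfer them to a 42 °C water bath for the time the supplier specifies, usually 30 to 45 seconds. The abrupt temperature change promotes uptake.
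6. Return them to ice for 2 minutes to end the heat exposure promptly.
7. Add 950 µL of SOC medium and shake at 37 °C for an hour, allowing the cells to recover and express resistance.
8. Spread 100 µL of each on the appropriate selective agar and incubate overnight at 37 °C. Plate a tenfold dilution of the vector sample too, so that you have separate colonies to pick.
9. Count the colonies and check that the no-DNA plate is clear, since growth there would make the other plates unreliable.
10. Grow two colonies, purify their plasmid and check it by restriction digest to confirm that the vector is intact.

There is no temperature comparison to run for this job. Fill the ice bucket before taking the cells out of the freezer, and proceed as usual.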